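A hasty reader sees a destroyed start codon and a normal animal, and declares the protein unnecessary. However, some protein may survive, probably translated from further downstream, and its faint staining passes for background. Comparison with a mutant lacking the transcript tests this.

In worms, a promoter deletion disrupts behaviour but spares part of a neuron's calcium response, which complete gene loss abolishes. The reason is unknown, yet the logical trap is shared: an outcome that survives partial disabling may still require the gene.

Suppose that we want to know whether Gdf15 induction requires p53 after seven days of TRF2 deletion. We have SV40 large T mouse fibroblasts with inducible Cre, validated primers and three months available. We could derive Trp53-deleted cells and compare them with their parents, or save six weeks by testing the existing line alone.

The shortcut substitutes suppression for removal, so any surviving activity could produce the very outcome under test. Large T resembles the two incomplete alleles, except that it restrains the protein. A rise in Gdf15 could be wrongly credited to another pathway.

Take the first route. Large T fibroblasts are not p53-null, and under persistent uncapping they induce p53 targets and stop growing, probably through residual p53 activity. Verify the knockout, then measure Gdf15, Cdkn1a and Mdm2 by qPCR in both lines against their undeleted controls. Expect target induction in the parents. Loss of the Gdf15 rise in the knockout would support a requirement for p53.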